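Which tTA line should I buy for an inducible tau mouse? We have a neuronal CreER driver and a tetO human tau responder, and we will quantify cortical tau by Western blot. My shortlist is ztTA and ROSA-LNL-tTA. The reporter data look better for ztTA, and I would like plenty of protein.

Most people would pick ztTA for its stronger promoter, but reporter performance may not survive a change of cross. With neuronal CreER and tetO-APP, ztTA can give no detectable transgene, whereas ROSA-LNL-tTA roughly doubles or triples total APP. Unless you find results for a closer cross, start with ROSA-LNL-tTA. The evidence is thin and tau may differ, so treat zero as possible with either. Before expanding, blot about four induced triples with a human-specific tau antibody, beside uninduced triples, littermate controls and a positive lysate.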